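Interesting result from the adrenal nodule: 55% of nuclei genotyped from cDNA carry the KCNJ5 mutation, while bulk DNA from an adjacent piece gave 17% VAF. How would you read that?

I'd read it as a real KCNJ5 mutant population, with the gap most likely reflecting which nuclei could be genotyped. For a heterozygous mutation in diploid cells, 17% VAF means about 34% mutant cells, so the comparison is 55% against 34%.

Genotyping from cDNA selects for nuclei expressing KCNJ5, which favours tumour cells, whereas bulk DNA also counts stromal, endothelial and immune cells. The adjacent piece may contain more normal cortex too.

To check, break down the mutant, wild-type and uncalled nuclei by cluster. If mutant calls concentrate in the CYP11B2-expressing tumour population and that makes up about a third of all nuclei, the results agree well. If it is much larger, suspect sampling or nuclear recovery, which ddPCR on DNA from leftover nuclei can test. If the calls spread across unrelated clusters and came from nanopore reads matched only by cell barcode, some may be false. In that case, decide which cell types carry the mutation using only molecules whose barcode and UMI also appear in the short-read data for KCNJ5.

Don't take the other 45% as proof of wild-type tumour cells, since heterozygous nuclei with only one or two captured transcripts often show just the reference allele.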